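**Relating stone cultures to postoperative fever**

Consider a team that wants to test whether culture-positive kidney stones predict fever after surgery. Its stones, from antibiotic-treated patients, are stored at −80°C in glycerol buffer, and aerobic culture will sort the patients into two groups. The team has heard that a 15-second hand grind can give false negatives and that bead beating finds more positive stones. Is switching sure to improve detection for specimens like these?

Yes. For stones stored and cultured this way, brief grinding misses roughly a quarter of those positive after beating, including some with abundant organisms. Those patients would land in the negative group and distort the fever comparison. Beating seldom misses a stone that grinding detects, although it does not guarantee every species in a mixed culture.

The team should place each thawed fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline, beat it once for 15 seconds, and assign patients from the resulting cultures.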